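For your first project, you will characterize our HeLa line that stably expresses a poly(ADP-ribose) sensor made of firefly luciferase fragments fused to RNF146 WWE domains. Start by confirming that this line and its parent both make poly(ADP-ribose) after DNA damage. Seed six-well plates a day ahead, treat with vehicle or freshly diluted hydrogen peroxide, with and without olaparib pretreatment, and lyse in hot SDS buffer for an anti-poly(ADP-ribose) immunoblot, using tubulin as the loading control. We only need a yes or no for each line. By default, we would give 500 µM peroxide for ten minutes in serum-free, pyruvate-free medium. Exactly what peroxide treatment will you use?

We need a treatment that gives an unmistakable signal in any line able to make poly(ADP-ribose), so our main concern is a false no. Peroxide produces strand breaks quickly, PARP1 responds within minutes, and PARG then clears the polymer. Ten minutes falls within the usual window of accumulation, and 500 µM is a substantial dose for HeLa cells.

Could the peroxide disappear before doing its job? Pyruvate and serum would consume it, but our medium contains neither, and we are diluting it fresh. The cells also break it down, which makes the effective dose depend on density. However, 2 mL per well supplies a micromole to a day-old monolayer, and damage begins immediately. A modest density difference between the lines might change the intensity of the smear, but is unlikely to erase it. We could also lose polymer after harvest, except that hot SDS promptly inactivates PARG, along with any PARP1 that sheared DNA might otherwise stimulate.

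Next we have the sensor itself. Its WWE domains bind the iso-ADP-ribose units within the polymer, so they could slow turnover and raise the basal or induced signal. That would matter if we were comparing amounts or kinetics, but we only need each line to rise above its own vehicle control. The sensor should not mask the antibody's epitope either, because denaturation releases it from the polymer.

A false yes is similarly hard to arrange. A high-molecular-weight smear that appears with peroxide and is suppressed by olaparib is good evidence of damage-induced PARP activity, and tubulin will expose any gross loading difference.

We therefore run little risk of a wrong call with the default. We will treat both lines with 500 µM freshly diluted hydrogen peroxide for ten minutes at 37°C in serum-free, pyruvate-free medium, then lyse as planned.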